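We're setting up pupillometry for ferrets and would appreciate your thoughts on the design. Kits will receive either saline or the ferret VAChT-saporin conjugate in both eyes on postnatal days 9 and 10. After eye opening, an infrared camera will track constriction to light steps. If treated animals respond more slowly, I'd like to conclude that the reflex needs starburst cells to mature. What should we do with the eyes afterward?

Section them and count cell classes from the photoreceptors to the ganglion cells, matching eccentricity between groups. Alongside ChAT, Brn3a and recoverin, stain for calbindin and calretinin, scoring horizontal cells at the inner nuclear layer's outer edge. This treatment depletes horizontal cells in central ferret retina as severely as starburst cells, by roughly 90%. Its antibody nevertheless stains selectively and most ganglion cells persist, so the customary checks look reassuring. Report any slower constriction as an effect of the immunotoxin disrupting retinal circuitry, with the counts beside the pupil traces.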